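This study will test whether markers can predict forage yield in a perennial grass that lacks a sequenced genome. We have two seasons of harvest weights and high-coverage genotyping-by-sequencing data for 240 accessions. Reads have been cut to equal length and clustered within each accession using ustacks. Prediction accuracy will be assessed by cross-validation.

High coverage makes cstacks risky here, because it can silently discard most shared tags, depriving the model of markers. We will therefore pool accession-labelled consensus sequences and recluster them using `ustacks -m 1 -M 2 -N 4`. Tags found in at least 120 accessions will be compared by blastn and reduced to one per group at 98% identity or higher, since separately retained alleles conceal SNPs. Read alignment, genotyping and model fitting will follow. Because validation is limited, we will compare tag recovery against a parallel cstacks run.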